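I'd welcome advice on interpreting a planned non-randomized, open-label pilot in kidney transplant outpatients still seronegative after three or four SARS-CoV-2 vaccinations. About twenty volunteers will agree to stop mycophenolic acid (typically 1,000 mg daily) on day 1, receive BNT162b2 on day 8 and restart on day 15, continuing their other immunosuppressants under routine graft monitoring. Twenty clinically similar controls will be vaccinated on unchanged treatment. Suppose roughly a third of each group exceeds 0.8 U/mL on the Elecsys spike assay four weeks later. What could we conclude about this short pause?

The obvious reading is that a two-week pause, starting a week before vaccination, did not improve seroconversion, with about six or seven of twenty responding either way.

That would mislead if the pause group had kept taking mycophenolic acid, leaving you comparing two treated groups. But erasing a substantial benefit would require most of them to do so. These are volunteers who agreed to stop, have repeatedly failed to respond to vaccination, and remain under graft monitoring. One or two lapses would only dilute a difference slightly: a true rise from 33% to 65% would still appear as roughly 62%. Hidden continuation is an unlikely explanation for equal rates.

So the straightforward reading holds, at the precision of a non-randomized pilot. With twenty per group, the 95% interval on the difference is roughly 30 percentage points either way, so a very large benefit is unlikely while a moderate one remains possible. Report that this short pause showed no sign of improving four-week seroconversion, and that the pilot gives no support for adopting it routinely.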